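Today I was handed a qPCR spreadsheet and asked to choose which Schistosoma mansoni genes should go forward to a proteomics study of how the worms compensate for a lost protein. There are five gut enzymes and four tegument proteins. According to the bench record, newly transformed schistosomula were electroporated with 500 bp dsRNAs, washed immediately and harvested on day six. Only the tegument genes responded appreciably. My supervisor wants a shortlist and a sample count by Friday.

I could just pick the tegument genes, but that wash bothers me. Long dsRNA works on worms this young mainly by staying in the medium, probably because they ingest it from the outset. After pulsing and washing, I would expect gut transcripts to fall 0–15% and tegument transcripts about 50%. With soaking alone, I would expect both to fall over 75%. So this ranking may just reflect delivery, and even the winners may be too weakly silenced to provoke compensation.

My first job is to redo all nine without a pulse, using about 400 worms per 1 ml and 30 µg/ml dsRNA throughout the six days. Raising the dose is unlikely to gain anything, and I will treat 90 µg/ml as the limit for safety. I need Basch Medium 169 with 5% serum, because RPMI would leave me analysing mostly dead worms.

Each gene gets its own pilot. Any later candidates from other tissues may only reach 40–75%.

I should not take my expectations on trust, since their basis is narrow and reports from other labs vary. For one gene from each tissue, I will compare a soak, a pulse plus soak, a pulse plus wash, and a pulse with dsRNA added afterwards, all with matching irrelevant dsRNA. The third condition isolates the pulse. Switching to adults, older larvae, siRNA or new pulse settings would mean checking again.

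For confirming knockdown, I need roughly 8(s/d)² + 2 independent batches at 80% power and two-sided 5% significance. Here s is the pilot's standard deviation of paired ΔCt differences, and d = −log2(1 − k) for fractional knockdown k. With s at 0.5, three or four batches cover 75%. The proteomics will need its own variance estimate.

Finally, I will make sure the primers lie outside each dsRNA, in case template survived the DNase, and check untargeted transcripts and protein activity. Appearance alone will not tell me. On Friday I will propose this pilot, with the shortlist to follow.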